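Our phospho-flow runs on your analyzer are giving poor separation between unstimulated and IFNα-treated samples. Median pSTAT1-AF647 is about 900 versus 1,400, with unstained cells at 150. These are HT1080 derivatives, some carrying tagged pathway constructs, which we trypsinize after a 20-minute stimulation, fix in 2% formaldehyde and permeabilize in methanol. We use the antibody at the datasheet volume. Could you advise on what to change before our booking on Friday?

Trypsinizing after stimulation is the likeliest problem, because pSTAT1 decays during harvesting. Detach first, rest the cells in suspension for 30 to 60 minutes at 37°C, then give 1,000 U/mL IFNα for 20 minutes. Add formaldehyde directly to 2% for 10 minutes, pellet, and permeabilize in ice-cold 90% methanol for 30 minutes.

- Excess antibody may explain your high baseline. Try four twofold dilutions and choose the best stimulated to unstimulated ratio.
- The constructs may raise basal signaling or leave a nonresponding subset. Gate by tag expression and include parental HT1080. If any encode STAT1, compare unstimulated low and high expressers, since overexpression alone can sometimes cause Y701 phosphorylation.
- The IFNα may be weak. Compare a fresh aliquot with 10 ng/mL IFNγ.

Prepare both harvest methods before Friday and store them in methanol at −20°C. If neither separates, blot directly lysed cells to confirm the response.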